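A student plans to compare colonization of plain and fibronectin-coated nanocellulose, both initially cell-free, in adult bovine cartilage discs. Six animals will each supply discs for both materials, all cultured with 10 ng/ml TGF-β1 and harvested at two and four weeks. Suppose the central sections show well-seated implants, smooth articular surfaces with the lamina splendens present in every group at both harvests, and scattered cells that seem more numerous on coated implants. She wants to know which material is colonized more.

**1. The articular surfaces are equally intact in all groups. Why does that matter?**

It means cell counts are a reasonable comparison of colonization. Difficulty arises when groups differ in erosion. For example, untreated cartilage in long culture can have both more surface loss and more implant cells than cartilage given TGF-β1, so the deteriorating group appears to recruit better. That pattern differs between laboratories, and each should check its own sections for it. This student's sections already supply the answer. Neither group is more eroded at either harvest, so she can proceed with the usual analysis.

**2. How should she carry out the comparison?**

She should first code the slides so that the counter does not know the material. Next, she should count implant cells in the same number of central sections from each disc, using one rule throughout and listing cells on the outside separately from any in the interior.

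She should average sections within each disc, then discs within each animal, material and harvest. Sections from one animal are not independent replicates, so her sample size is six.

For each animal and harvest, she subtracts the plain value from the coated value. She then reports the mean of the six differences at each harvest with its 95% confidence interval. For roughly normal differences, this is the mean ± 2.57 × s/√6, where s is their standard deviation.

**3. What may she conclude?**

If the interval lies above zero, coated implants are more heavily colonized at that harvest under these culture conditions. If it lies below zero, plain implants are, and if it spans zero, the experiment has not shown a clear difference. She needs no erosion adjustment or additional experiment, and should compare the two materials directly on their counts.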